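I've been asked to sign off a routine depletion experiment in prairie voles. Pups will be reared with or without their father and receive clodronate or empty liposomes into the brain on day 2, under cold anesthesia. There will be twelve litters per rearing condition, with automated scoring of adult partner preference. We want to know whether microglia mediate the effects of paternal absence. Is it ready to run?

Listing the groups, I can't find one that experiences the adversity and nothing else. It's tempting to assume that whatever all groups share will cancel, but that only holds if the effects add. Two challenges reaching the same cells may do together what neither does separately, and deleting the cells would erase that harm as well.

Here the father's absence comes with chilling, a needle and particles that microglia swallow. In newborn rats, empty liposomes can alter microglia, though any consequence for behavior is unproven. For voles I can only suspect it. Still, we could announce that paternal absence weakens bonding through microglia when fatherless voles, left uninjected, would bond normally.

So it isn't ready. I'll ask for saline and uninjected groups, each with and without fathers, plus spare pups to compare the percentage of unbranched microglia about 24 hours after saline or empty liposomes. We'll compare the rearing effect across treatments within each sex. A deficit confined to empty liposomes would point to the vehicle, and one shared only with saline to the procedure. Our hypothesis needs a similar deficit in all three controls that shrinks with clodronate.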